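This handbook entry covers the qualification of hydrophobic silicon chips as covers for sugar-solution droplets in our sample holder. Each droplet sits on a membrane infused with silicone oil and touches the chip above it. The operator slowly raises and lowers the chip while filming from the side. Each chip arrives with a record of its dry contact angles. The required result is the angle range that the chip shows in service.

1. Dye the oil and check the chip, because oil can cross the droplet unseen.
2. Cycle a sessile drop's volume before and after oil contact. Widening indicates a pinning ridge, so oil need not mean lubrication.
3. Track angle and radius at both ends, because the membrane should do nearly all the sliding while the chip's angle changes.
4. Report the full measured sweep. Pinning can roughly double the dry range and erase its plateaus.
5. Repeat for each coating, since evidence is narrow and some may sustain a slippery film.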